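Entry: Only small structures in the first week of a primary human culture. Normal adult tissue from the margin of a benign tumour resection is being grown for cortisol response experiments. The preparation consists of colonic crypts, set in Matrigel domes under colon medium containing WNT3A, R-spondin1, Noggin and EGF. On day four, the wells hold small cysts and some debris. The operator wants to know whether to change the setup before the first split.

Keep the domes. Matrigel is a concern with primary adult human adrenocortical cells, which divide little and form organoids by gathering together. A gel probably hinders that, and most are lost at passaging, so those cells belong in suspension. This preparation is colonic crypts, whose stem cells can each build an organoid where they sit and benefit from matrix support. Small cysts with some debris are normal on day four. Feed every two to three days, and split into fresh Matrigel at around seven to ten days, once the organoids have enlarged.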